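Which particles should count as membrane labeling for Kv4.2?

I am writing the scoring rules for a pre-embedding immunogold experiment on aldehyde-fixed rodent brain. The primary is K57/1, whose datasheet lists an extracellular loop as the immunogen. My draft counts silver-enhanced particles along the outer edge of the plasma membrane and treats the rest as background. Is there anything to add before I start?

Best answer: Change the side, or you will probably discard most of the real signal. In fixed rodent brain, K57/1 labels the cytoplasmic side despite its immunogen. Grain size and oblique cuts cannot account for this, since it also gives peroxidase product inside dendrites and labels the protoplasmic face of freeze-fracture replicas.

Run a pilot permeabilized by sucrose cryoprotection and freeze-thawing, and tally particles on both sides of sharply cross-sectioned membranes. Stain neighboring sections with an antibody against the intracellular C-terminus of Kv4.2. Cross-check with peroxidase or with replicas, inspecting both faces. Include identically processed knockout tissue, preferably with an independent cell marker.

If the inner labeling matches the second antibody in side and distribution and vanishes in the knockout, accept it and write your rule around it. Show predicted epitope and observed label separately in figures.

The evidence is qualitative and the cause unknown. It doesn't overturn the native topology or predict live-cell binding, and any other antibody or preparation needs its own check.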